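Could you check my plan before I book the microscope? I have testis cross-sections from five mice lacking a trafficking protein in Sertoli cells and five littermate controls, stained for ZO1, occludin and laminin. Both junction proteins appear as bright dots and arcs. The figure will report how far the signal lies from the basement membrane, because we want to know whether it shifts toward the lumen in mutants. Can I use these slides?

Yes, use them. Sections mislead when the question is whether the junctional network is continuous, because they cut it edge-on and hide its gaps. You are asking about basal versus adluminal position, and that axis lies in the plane of your sections.

Code the slides and choose round tubule profiles at matched stages. Measure the distance from the laminin line to each junction signal, and record epithelial height in case the mutant epithelium is thinner. Average within each mouse, compare genotypes, and report the result as the position of the proteins.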